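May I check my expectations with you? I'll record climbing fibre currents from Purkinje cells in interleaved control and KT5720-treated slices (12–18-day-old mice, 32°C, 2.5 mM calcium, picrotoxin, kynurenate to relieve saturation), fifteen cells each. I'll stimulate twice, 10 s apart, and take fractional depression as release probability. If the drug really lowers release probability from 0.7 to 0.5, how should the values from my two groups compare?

Your estimate depends on the second stimulus meeting a pool still depleted by the first. If a fraction p of ready sites releases and none refills, the second response is 1 − p times the first, and fractional depression equals p. Kynurenate helps the current track release, but it does nothing about refilling between stimuli.

That refilling is the main problem. Climbing fibre depression recovers with a fast component of around a hundred milliseconds and a main slower component of a few seconds, and warming speeds recovery. What you measure is approximately p multiplied by the fraction of the deficit still remaining. To read close to 0.7 and 0.5, you would need recovery to take a minute or more.

As a rough, generous estimate, a single 3 s time constant leaves about 4% of the deficit at 10 s. That gives depression of 0.025 in controls and 0.018 with the drug. With a 2 s constant, both are below 0.005. A small, slower component could add a few percent, but it would not be a direct measure of release probability.

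You might hope that recovery cancels when you divide one group by the other. It would only do so if recovery were identical, and both kinase inhibition and altered calcium entry could change it. Moving the time constant from 3 to just 3.3 s would nearly erase the expected difference. Interleaving cannot remove that bias, and a gap below one percentage point would be lost in your scatter anyway.

Expect both groups to show almost no depression, with paired-pulse ratios near 1 and no convincing difference, despite the real fall in release probability. Use intervals of roughly 20 to 50 ms, subtract the first current's tail, and leave about 30 s between pairs. Measure several intervals in each group and extrapolate towards zero, which should bring you much nearer 0.7 and 0.5.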